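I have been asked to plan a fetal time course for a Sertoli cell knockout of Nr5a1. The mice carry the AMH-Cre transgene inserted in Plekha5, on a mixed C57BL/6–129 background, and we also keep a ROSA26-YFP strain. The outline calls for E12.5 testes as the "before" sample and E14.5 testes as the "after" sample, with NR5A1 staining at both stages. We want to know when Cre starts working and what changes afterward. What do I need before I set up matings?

The first thing I need is evidence that my "before" sample comes before Cre acts. With this driver and background, ROSA26-YFP labels essentially all Sertoli cells by E12.5, which is earlier than expected. NR5A1 from the floxed gene is still present in those cells at that stage and is undetectable at E13.5. My planned stain could therefore look reassuring in cells where Cre has already worked. Results differ between labs, so I have to establish the timing in our colony.

I will begin by breeding embryos with Cre, the reporter and wild-type Nr5a1 alleles. I will immunostain their testes for YFP at E12.5 and E14.5 and compare the fraction of Sertoli cells labeled. This is the step that decides the design, because even partial labeling at E12.5 means that Cre has acted and my baseline is not what the outline says it is.

We also want the onset, and a fully labeled first sample would tell me only that recombination had happened by then. I need an earlier negative stage. If E12.5 is labeled, I will try E11.5 and adjust from there, since it may be positive too. Scoring will be harder, as Sertoli cells are just beginning to differentiate and there are no cords to find them by.

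Protein loss gets its own experiment. I will co-stain floxed testes for NR5A1 and YFP at E12.5 and E13.5, next to Cre-positive controls with wild-type Nr5a1. I must score Sertoli cells specifically, because Leydig and rete testis cells keep the protein.

My write-up will give one date for Cre activity, taken from the reporter, and another for protein loss, taken from the NR5A1 stain. For now I am planning on Cre being active by E12.5, and the reporter cross goes first.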